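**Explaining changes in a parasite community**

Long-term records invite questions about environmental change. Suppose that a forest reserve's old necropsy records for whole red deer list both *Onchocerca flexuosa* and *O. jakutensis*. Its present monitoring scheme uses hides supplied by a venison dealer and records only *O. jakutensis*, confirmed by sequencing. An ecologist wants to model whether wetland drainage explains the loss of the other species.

The loss must be established before it can be explained. During skinning, *O. flexuosa* nodules usually remain in the fascia of the back muscles, while those of *O. jakutensis* cling to the hide. Switching to hides can therefore mimic a local extinction.

The ecologist should examine newly skinned deer before trimming, searching each hide's inner face and the same animal's carcass along the back and thighs. Worms from both need morphological and sequence identification. Only animals examined on both surfaces belong in the comparison. Hide-only years count as missing data for *O. flexuosa*.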